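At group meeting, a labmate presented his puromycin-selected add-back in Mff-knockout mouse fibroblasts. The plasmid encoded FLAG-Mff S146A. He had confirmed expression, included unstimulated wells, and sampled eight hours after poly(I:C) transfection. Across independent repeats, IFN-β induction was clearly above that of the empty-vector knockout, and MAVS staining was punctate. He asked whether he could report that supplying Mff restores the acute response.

Accept the rescue on the strength of his comparison with empty vector. Selected lines can mislead when wild-type Mff becomes excessively phosphorylated at the AMPK site serine 146 and stops supporting interferon induction. His construct has alanine there, so that phosphorylation cannot occur, and he has no need to repeat the work transiently. He should plot normalized IFN-β for each repeat, show the MAVS images and name the mutant in the legend. His conclusion covers acute signaling, without implying that normal metabolic regulation has returned.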